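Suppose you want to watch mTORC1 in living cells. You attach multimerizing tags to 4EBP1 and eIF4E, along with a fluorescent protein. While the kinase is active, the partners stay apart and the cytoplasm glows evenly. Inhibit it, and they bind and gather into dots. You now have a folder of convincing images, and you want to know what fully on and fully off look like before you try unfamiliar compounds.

Your most important decision is the always-on control. Most people would change T37, T46, S65 and T70 to alanine. Yet in this reporter, that 4A mutant still gains dots under Torin1, whether expression is low or high. Treat it as your ceiling and you set the ceiling too low. Use it to weed out artifacts and you may throw away true inhibitors. We suspect further regulated sites, but they haven't been mapped.

So first, turn all of 4EBP1's serines and threonines into alanines, including those four. Putting alanines in place of the RAIP docking motif also gives constitutive dots, though that route has had less scrutiny.

Second, make Y54A/L59A, which disrupts eIF4E binding. This is your off control, and it should expose aggregation that a saturated control would conceal.

Third, make a version that retains the four major sites but loses the other serines and threonines. It should behave like wild type, showing that heavy mutation alone doesn't force clustering.

Fourth, give every construct vehicle or 50 nM Torin1 for around 12 hours. Cell lines differ in sensitivity, so settle those conditions using wild type.

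Fifth, vary expression with an inducible promoter and compare within fluorescence bins. Count about 50 cells in each of three replicates, calling a cell positive above ten dots, or whatever your background requires. Expect roughly 70 to 90 percent of inhibited wild-type cells to qualify. Your on control passes only if it is equally high with and without drug.

Finally, blot endogenous phospho-S6K and phospho-4EBP1 to classify hits, because phosphatases also influence the dots. Don't dismiss a hit for slow washout, since dots can linger for hours.

All this rests on one cytosolic design in two cell lines, and not every lab sees the same thing. Put 4A on your plate and measure how far it moves.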